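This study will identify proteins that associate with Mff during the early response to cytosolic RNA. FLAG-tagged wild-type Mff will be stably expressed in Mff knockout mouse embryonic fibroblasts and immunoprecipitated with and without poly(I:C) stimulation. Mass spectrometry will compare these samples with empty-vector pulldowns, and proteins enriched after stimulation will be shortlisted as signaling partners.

A pulldown records the partners of the bait in whatever state the cell holds it. In these fibroblasts, at least one stable wild-type add-back is heavily phosphorylated at S146 (isoform 8) and consequently fails to restore cytokines. Good bait recovery could therefore yield a partner list for Mff that is not signaling, and fragmented mitochondria would not exclude this.

Before scale-up, we will transfect tagged, empty-vector and wild-type cells with 1 µg/mL low-molecular-weight poly(I:C). IFN-β mRNA will be measured at 8 h relative to unstimulated wells. The tagged line qualifies if its induction clearly exceeds the knockout's and moves toward wild-type levels.

A failed line will be blotted for phosphorylated and total Mff. That blot is only diagnostic, because partly phosphorylated Mff works and no threshold is established. Its replacement will be transient tagged wild-type Mff or, if scale demands a stable line, S146A. That mutant rescues cytokines without obvious fission, so its partners would need confirmation with transient wild-type bait.

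Replacements will be retested, and only a qualifying bait will go to mass spectrometry.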